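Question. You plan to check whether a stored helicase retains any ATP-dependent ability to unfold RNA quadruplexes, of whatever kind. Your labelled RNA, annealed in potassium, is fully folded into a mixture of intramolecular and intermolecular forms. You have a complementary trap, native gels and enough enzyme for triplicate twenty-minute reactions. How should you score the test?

Model answer. Two starting materials lead to one signal here. Such a sum misleads when it is ascribed to just one contributor, as when leftover albumin in a fat cell preparation is counted as cellular protein. In a trapping assay, intermolecular quadruplex can generate all the duplex, so a claim about the intramolecular form requires loss of its own band as a fraction of the lane.

This test makes no such claim. Both starting forms are quadruplexes, and opening either demonstrates the activity sought. Even if the intramolecular form stays entirely folded, duplex from the other gives a correct positive.

Score duplex formation in the ordinary way. Run complete reactions beside trap-only and no-ATP controls, and call the stock active if its duplex fraction reproducibly exceeds both.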